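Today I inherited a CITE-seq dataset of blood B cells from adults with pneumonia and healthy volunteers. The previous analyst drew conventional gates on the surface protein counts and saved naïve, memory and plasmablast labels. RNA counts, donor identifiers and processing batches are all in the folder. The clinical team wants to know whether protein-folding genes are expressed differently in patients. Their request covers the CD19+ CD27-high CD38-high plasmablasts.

A rushed report might dismiss any difference as memory cell contamination, just because these labels came from protein gates. That would attach a real concern to the wrong population.

The concern belongs to naïve and memory comparisons. An IgD+ CD27− gate applied to CITE-seq counts can contain around three memory cells in ten, and that share moves with disease. Physically sorted naïve cells seem considerably purer, a gap that remains unexplained. For a naïve comparison, I would count receptor mutations by donor, since replotting the gating markers proves nothing about identity. Only demonstrated contamination would justify trying CD20, CD21 and CD24 gates, which discard cells, lack bench validation and leave the disease association in place.

But this request is for plasmablasts. Their strong CD27 and CD38 expression sets them apart, and their conventional gate is typically almost pure. Mutation counts wouldn't distinguish them from memory cells anyway, since both can be mutated. I'll use the existing labels and do the ordinary analysis.

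1. I'll remove doublets and poor-quality cells using the same rules for both groups.
2. I'll glance at XBP1, PRDM1 and JCHAIN during routine quality control. Gate performance isn't identical across labs, and this check takes minutes.
3. I'll tabulate plasmablasts per donor and set a minimum count before looking at results, since healthy people may contribute few.
4. I'll sum raw RNA counts within each donor so that people are the replicates.
5. I'll normalise with a method that tolerates dominant immunoglobulin transcripts, then fit a count model with disease and batch.
6. I'll report effect sizes and false discovery rates for the protein-folding genes, alongside the gate definition and cell numbers.

Nothing here calls for narrower gates, and keeping the healthy donors' few plasmablasts will make the estimates more precise.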